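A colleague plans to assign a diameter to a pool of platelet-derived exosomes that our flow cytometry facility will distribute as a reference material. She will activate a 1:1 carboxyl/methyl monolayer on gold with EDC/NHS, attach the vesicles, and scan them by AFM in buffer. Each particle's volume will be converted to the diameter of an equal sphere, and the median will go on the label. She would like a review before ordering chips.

An AFM size distribution is produced in two stages: a surface captures particles from the suspension, and the tip then measures whatever is there. Her conversion deals with flattening, but takes the capture stage on trust.

That is a real risk with this chemistry. Some exosomes attach more sparsely and stand lower on it than on mica coated with poly-L-lysine and glutaraldehyde. Even their equal-sphere diameter is only about half the mica value, and lies further from independent measurements. If her pool behaves that way, every user of the reference inherits the error. Round-looking particles would offer no assurance, since vesicles can have similar proportions on two surfaces without having similar sizes.

I recommend the following changes.

1. Cleave fresh mica and apply 200 µL of 0.01% (w/v) poly-L-lysine, then 200 µL of 0.2% glutaraldehyde, then 15 µL of the pool. Incubate each for 30 minutes and rinse with PBS at pH 7.2.

2. If she still wants gold, give it the same volume of the same stock. Prepare each surface twice and include a buffer-only blank, so that coating debris is not counted as vesicles.

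3. Keep everything in PBS and use identical imaging settings. Tapping mode with a 0.12 N/m cantilever, within 24 hours, is a workable choice.

4. Compare counts per area, heights and widths. Estimate each diameter as (D²H)^(1/3), where H is height and D is the width at half height after tip correction.

5. Size the stock by electron microscopy. Light scattering gives extra weight to large particles and could point to the wrong surface.

6. Keep gold if the two surfaces agree and fit the stock. Otherwise, take whichever fits the stock better.

She should begin with coated mica and order only enough gold chips for that comparison.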